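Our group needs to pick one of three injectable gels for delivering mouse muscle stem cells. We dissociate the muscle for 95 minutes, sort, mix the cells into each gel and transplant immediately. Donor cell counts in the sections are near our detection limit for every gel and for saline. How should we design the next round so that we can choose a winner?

Most people would add recipients, but that leaves every graft weak. Your cells are probably compromised before meeting any gel, because dissociation activates p38 and JNK, reducing survival and engraftment.

Block both with SB202190 at 10 µM and SP600125 at 2.5 µM from mincing through sorting and collection. Harvest and wash in one-tenth those concentrations. Digest for 20 minutes, set the freed cells aside in ice-cold inhibitor buffer, and redigest the fragments for just 20 more. Then divide one protected preparation among the gels and saline, and repeat your comparison.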